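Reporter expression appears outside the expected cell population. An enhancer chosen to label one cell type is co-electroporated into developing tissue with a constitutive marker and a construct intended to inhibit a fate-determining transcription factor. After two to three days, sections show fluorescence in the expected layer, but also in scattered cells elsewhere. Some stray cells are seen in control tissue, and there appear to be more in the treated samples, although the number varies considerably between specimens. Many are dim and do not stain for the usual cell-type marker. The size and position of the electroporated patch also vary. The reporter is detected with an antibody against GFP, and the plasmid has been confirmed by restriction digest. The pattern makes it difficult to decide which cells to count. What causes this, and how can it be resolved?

Most of the stray cells probably reflect weak background expression from the plasmid. Heavily electroporated cells carry enough copies for the minimal promoter to leak, and antibody staining makes that visible. Larger patches then yield more strays, so the apparent treatment effect may just be uneven delivery. Leaky cells tend to be the brightest for the constitutive marker, and they also appear with an enhancerless reporter. Try reducing the reporter two- to fourfold, imaging native GFP, or using a tighter minimal promoter with an upstream polyadenylation signal.

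The next possibility is that the enhancer is briefly active in progenitors, and stable GFP persists in daughters that take other fates. Suspect this if the strays require the enhancer and fade with a later harvest. Destabilized GFP or in situ hybridization for GFP RNA will show which cells are still expressing it.

The inhibitor could also be changing fate or delaying migration, which may be the result you are after. Two to three days can be too early for a mature marker, so stain for an early marker and one for the alternative fate, and add a harvest several days later. If the treatment causes a real enhancer response, the excess will survive correction for delivery and disappear with a DNA-binding mutant of the inhibitor. If the inhibitor is a repressor fusion, though, it may also raise unrelated enhancers, which an enhancerless reporter can be too quiet to reveal. Check with an active enhancer from a cell type the factor does not control, comparing the fusion with the repressor domain alone. Call your enhancer's rise specific only if its fold change is clearly larger.

The quickest test is to run the full and enhancerless reporters with and without inhibitor, keeping total DNA constant. Include unelectroporated tissue to reveal autofluorescence and antibody background.

For counting, select cells by the constitutive marker with the GFP channel hidden, then score every one, blind to treatment, against a fixed threshold set from the enhancerless control. Record layer and marker staining separately, so that unexpected cells are never excluded. Report the GFP-positive fraction in matched regions, using about five specimens per condition and a few hundred cells each. If sections remain ambiguous, flow cytometry lets you compare cells at matched levels of the constitutive marker.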